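Why might the best-growing cells be the least informative? In yeast edited with a CRISPR plasmid bearing two GAL1 promoters, big colonies are often failures. The repeats probably recombine and delete the cutting machinery, freeing those cells to grow.

In human cultures given an editor with polyethylenimine, even harmless edits can dwindle with passage. The successfully edited cells probably received the heaviest dose of this toxic reagent. Both times, the cells of interest carry a load that their competitors lack.

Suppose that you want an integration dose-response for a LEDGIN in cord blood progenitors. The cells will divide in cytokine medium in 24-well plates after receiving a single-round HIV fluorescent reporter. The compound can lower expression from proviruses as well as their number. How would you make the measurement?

Notice that a potentially costly state must survive cell division to be counted. Such states become rarer as cultures expand.

| Earlier cases | Progenitors |
|---|---|
| Cutting or reagent toxicity | Viral expression |
| Lagging edited cells | Cells with active proviruses |
| Unhindered competitors | Uninfected or silenced cells |

Because the drug lightens the load, controls could lose the most copies, hiding inhibition.

In dividing primary T cells, expressers appear to be outgrown while silent proviruses remain, so delaying until unintegrated DNA clears can flatten or reverse the curve. Progenitors need their own check. Measure integrated copies per cell by Alu-LTR qPCR around day 3 and again around day 7. Fit the early values, and accept late ones only if the fraction retained is similar across doses.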